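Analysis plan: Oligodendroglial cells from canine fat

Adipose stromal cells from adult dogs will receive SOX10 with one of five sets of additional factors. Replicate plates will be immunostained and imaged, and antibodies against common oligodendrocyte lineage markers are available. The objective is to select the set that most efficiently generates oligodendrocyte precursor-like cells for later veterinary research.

Every arm contains SOX10, which in rat adipose stroma induces O4 and proliferation without completing conversion. Those cells also express MBP, MOG, CNPase and O1 untreated, whereas myelin-associated glycoprotein (MAG) is initially absent and emerges early during conversion. Our provisional endpoint is therefore the percentage of MAG-positive, small-bodied, branched cells at four and six weeks, with no ranking before three to four weeks. Because this evidence comes from rats in one laboratory, a canine time course with vector-only and SOX10-only controls will first establish timing and disqualify any marker widespread in either control.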